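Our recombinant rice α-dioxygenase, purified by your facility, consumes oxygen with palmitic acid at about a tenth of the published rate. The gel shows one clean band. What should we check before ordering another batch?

My best bet is that much of the protein lacks its heme. Apoenzyme looks identical on an SDS gel, and heme can be undersupplied during expression or lost during purification. Run a spectrum from 250 to 700 nm and look for the Soret band near 410 nm. If it is weak relative to 280 nm, incubate an aliquot with one to two equivalents of hemin for 30 to 60 minutes on ice, desalt and reassay. Prepare the hemin fresh in DMSO or dilute NaOH, and include a control without enzyme. A substantial recovery means you can treat the rest.

Check your assay buffer too. Phosphate, PIPES, HEPES and MOPS inhibit some α-dioxygenases, as can universal mixtures containing them. The rice enzyme may differ, so compare your buffer with 0.1 M Tris-HCl at the same pH, between 7 and 8, and switch if Tris is faster.

Next comes substrate delivery, because palmitic acid is barely soluble. Add it from a warm ethanol stock to about 50 to 100 µM, keeping ethanol near 1%, and match the published detergent, pH and temperature. Try myristic or lauric acid alongside. A respectable rate with either points towards a solubility problem.

The enzyme also needs a little peroxide to generate its catalytic tyrosyl radical. If the traces show a lag, remove any DTT or mercaptoethanol and try a few micromolar fatty acid hydroperoxide. Desalting also removes residual imidazole, which can bind the heme.

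Finally, check the measurement. Air-saturated buffer holds about 250 µM oxygen at 25 °C, and an electrode should fall promptly to zero with dithionite. Use the steepest early slope, since the enzyme inactivates during turnover, and confirm that doubling the enzyme doubles the rate. Check too whether the published figure is a Vmax or is expressed per heme, as either could explain part of the gap.

If nothing restores activity, ask for the next batch to be expressed at 16 to 20 °C with about 0.5 mM 5-aminolevulinic acid and 0.1 mM iron, assuming an E. coli host. Request a spectrum and a retained lysate sample, so you can tell whether the enzyme was made inactive or lost activity later.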